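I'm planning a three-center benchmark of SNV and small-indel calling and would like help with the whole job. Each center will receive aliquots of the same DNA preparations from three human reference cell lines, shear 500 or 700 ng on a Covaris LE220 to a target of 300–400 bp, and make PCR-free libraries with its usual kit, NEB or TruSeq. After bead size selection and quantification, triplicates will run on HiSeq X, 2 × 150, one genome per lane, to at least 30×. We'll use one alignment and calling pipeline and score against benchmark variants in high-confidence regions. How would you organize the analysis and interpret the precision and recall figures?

I'll start with what germline callers and benchmarks were built on: intact, essentially diploid human DNA, with heterozygous alleles near 50%. Assuming these are the usual germline reference lines, your material fits. Culture can introduce mutations absent from the benchmark, but these should be few against millions of inherited variants, and shared DNA preparations make them common to all centers.

Could library differences mislead me? Both inputs are reasonable for PCR-free preparation, and 300–400 bp inserts lose little to read overlap. Kit and input are confounded with center, though, so I'd attribute differences to each center's whole workflow.

I'd check identity, contamination, insert size, duplication and coverage, then downsample to a common usable depth. I'd align to the benchmark's reference build, call each replicate independently with fixed filters, and compare with a haplotype-aware tool such as hap.py inside each line's confident regions. I'd report SNVs and indels separately, stratified by homopolymers, GC content and mappability, and compare variation within and between centers.

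The plan is sound. Precision, TP/(TP+FP), tells me how many calls are right, and recall, TP/(TP+FN), how many benchmark variants were recovered. I'd roughly expect both above 99% for SNVs and around 97–99.5% for indels, depending on the caller and benchmark version, with small center differences. Errors shared everywhere point to the pipeline, platform or benchmark, while center-specific ones point to preparation or sequencing. These figures describe the confident regions and will overstate whole-genome performance.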